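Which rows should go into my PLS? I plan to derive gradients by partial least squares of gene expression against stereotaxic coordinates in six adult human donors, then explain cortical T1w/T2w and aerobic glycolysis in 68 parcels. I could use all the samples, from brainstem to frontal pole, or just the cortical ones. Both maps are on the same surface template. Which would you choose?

Separate the region you want to describe from the region that best reveals its organization. Where local variation is a small piece of a much longer trend, distant observations can help a position-guided fit find that trend.

This is probably the case for cortex, whose expression varies modestly compared with the differences between brain structures. Using cortical rows alone risks weaker explanations of both your maps. The other rows look as though they would swamp the fit, but PLS rewards covariance with coordinates, so it can put their differences to use.

Use all the samples, and cut down to cortex once you have scores. Correct donor effects without normalizing structures separately, fit against standardized (|x|, y, z), and expect cross-validation to support about three components. Regress each map jointly on the parcel-averaged cortical scores. Because the advantage comes from just one atlas, also run cortex-only PLS and bootstrap the R² difference.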